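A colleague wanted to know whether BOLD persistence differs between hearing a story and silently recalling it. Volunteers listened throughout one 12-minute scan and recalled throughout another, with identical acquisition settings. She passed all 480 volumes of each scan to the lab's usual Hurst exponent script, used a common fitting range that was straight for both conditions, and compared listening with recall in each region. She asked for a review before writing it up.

The analysis is appropriate. Trouble with comparing memory phases arises when brief excerpts are cut from many trials and joined, which tends to raise the exponent and calls for a reference processed in the same way. Here, each phase filled its own scan and was analysed from beginning to end. There are no joins, so a segmented resting reference would serve no purpose. Her series already match in length, acquisition and fitting range. She should go ahead with the paired regional comparisons, applying the usual correction for multiple tests.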